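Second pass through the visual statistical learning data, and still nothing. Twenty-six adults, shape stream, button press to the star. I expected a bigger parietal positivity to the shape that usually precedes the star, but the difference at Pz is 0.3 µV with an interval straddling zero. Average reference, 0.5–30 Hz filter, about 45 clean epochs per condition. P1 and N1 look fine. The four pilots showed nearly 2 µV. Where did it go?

My best bet is that the pilots overestimated the effect. Four people can easily produce 2 µV by chance, especially if the window was chosen from their waveforms. The normal P1 and N1 argue against gross timing problems, though they would survive scrambled condition labels.

The next possibility is that learning came late or never happened. The quickest check is whether responses are faster to predicted than unpredicted stars, block by block. If that advantage emerges late, compare the ERPs by session half, accepting that about 22 epochs will be noisy. If it never emerges and people cannot name the predictor, the task probably needs strengthening.

People may also know the predictor but rarely use it to prepare, which can dilute the positivity. Evidence is mixed, so check within participants: compare the fastest and slowest thirds of predictor trials, then predictor and other shapes matched on reaction time to the following star. A difference only in the first comparison suggests it tracks cue use.

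If behaviour shows learning, also suspect the processing. A 0.5 Hz high-pass attenuates slow positivities, and an average reference shrinks broad ones, particularly with few electrodes. Check the event codes against the logs, then run pilots and main sample identically at 0.1 to 30 Hz with averaged mastoids, measuring mean amplitude over a parietal cluster in one fixed window. Treat anything recovered as exploratory.

If it stays flat and the interval excludes 2 µV, report that the pilot effect did not replicate. For another run, use a predictor that is 80 to 90% valid, add an exposure block, collect 80 to 100 clean epochs per condition, and power for 0.5 to 1 µV.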